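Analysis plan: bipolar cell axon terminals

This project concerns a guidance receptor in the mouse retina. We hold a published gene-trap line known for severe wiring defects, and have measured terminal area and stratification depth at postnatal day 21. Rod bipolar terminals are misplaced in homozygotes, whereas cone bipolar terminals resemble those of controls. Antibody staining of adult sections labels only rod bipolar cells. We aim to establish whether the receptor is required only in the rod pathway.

The primary test will use a germline deletion. Splicing around the trap could leave enough receptor for cone bipolar cells, however severe the rod defect.

Males carrying a floxed allele that disrupts the coding sequence early will be mated to Sox2-Cre females. We will backcross deletion carriers for five generations, selecting against Cre, and then intercross them. A western blot with a validated antibody must confirm protein loss.

Both measurements will be compared across wild-type, trap and null mice for each cell class, at day 21 on one background. The mouse will be the statistical unit, and heterozygotes will form separate groups. We will also assay correctly spliced transcript and full-length protein in the trap.

Because adult sections can miss transient or localized protein, we will image whole cone bipolar cells across development using a tagged allele.

A cone defect in nulls will indicate a shared requirement. Normal cone terminals in nulls will support selectivity for these measurements. Interim reports will state only that no cone defect was detected with the trap allele.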